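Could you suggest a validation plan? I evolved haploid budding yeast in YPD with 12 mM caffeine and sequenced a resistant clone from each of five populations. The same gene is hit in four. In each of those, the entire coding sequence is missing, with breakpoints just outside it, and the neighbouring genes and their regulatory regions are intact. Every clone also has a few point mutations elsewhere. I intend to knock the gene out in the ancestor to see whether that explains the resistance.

Go ahead with the knockout. A deletion can mislead when the evolved alleles are start losses, early stops, frameshifts or missense changes, because these leave coding sequence that might retain some activity. Your clones have none of the coding sequence left, so complete loss is exactly what you need to test.

1. Replace the open reading frame in the unevolved ancestor with a standard marker such as kanMX, staying within the region that your clones lost.

2. Verify both junctions by PCR, and use internal primers to confirm that no copy of the gene remains. Keep two or three independent transformants. As a control, put the same marker at a neutral site in the ancestor.

3. Grow the ancestor, marked control, knockouts and four evolved clones, and adjust them to equal density. Spot tenfold dilutions side by side on YPD with 12 mM caffeine and on plain YPD, at the temperature you used for selection. The plain plate will reveal any general growth difference.

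4. If the knockouts match the evolved clones and outgrow the controls on caffeine, conclude that losing the gene is sufficient for the resistance.

5. For an independent check, cross an evolved clone to an ancestral strain of the opposite mating type. Score the diploid for dominance, then sporulate it and dissect tetrads. Two resistant spores per tetrad indicate one locus, and PCR will show whether those spores are the ones lacking the gene.

6. If the knockouts give only part of the resistance, sequence separate pools of about twenty resistant and twenty sensitive spore clones. Unlinked passengers should stay near 50% of reads in both, whereas contributing variants should be enriched in the resistant pool. Add those candidates to the knockout and repeat the spotting.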